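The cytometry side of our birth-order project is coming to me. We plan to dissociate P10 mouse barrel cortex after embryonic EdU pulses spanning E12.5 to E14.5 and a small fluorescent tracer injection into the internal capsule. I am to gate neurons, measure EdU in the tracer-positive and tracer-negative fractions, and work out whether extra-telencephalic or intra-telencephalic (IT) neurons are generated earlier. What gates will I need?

The usual gate calls all tracer-negative neurons IT, but small capsule injections miss essentially the whole E12.5 cohort, so that unsupported assignment could distort my birth order. A cytometer can't detect tracer a cell never received. I'll request a second-color callosal fill at P5, opposite the capsule injection, and check that both labels survive processing. Filling is workable, though not shown to be more accurate than exclusion, and it also misses that cohort. Using cortex from the capsule side, I'll compare birth dates between the two positive gates and report double negatives as unclassified.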